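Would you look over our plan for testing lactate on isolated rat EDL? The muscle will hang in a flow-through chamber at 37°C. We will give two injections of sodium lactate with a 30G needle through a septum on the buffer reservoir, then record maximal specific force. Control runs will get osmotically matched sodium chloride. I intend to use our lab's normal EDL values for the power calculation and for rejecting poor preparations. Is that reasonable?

It is. Normal values become too optimistic when the injection goes into the muscle itself, since two lengthwise 30G passes through isolated rat EDL acutely cost about 30% of maximal specific force. Your injections go into the reservoir. The tissue is neither punctured nor handled during dosing, so you have no reason to lower the baseline or add a group with dry needle passes.

Calculate the sample size from your existing mean and variance, and randomize muscles to lactate or sodium chloride. Equilibrate each one, set optimal length and record baseline tetani at about 150 Hz. Reject any preparation that misses your customary threshold before you dose it.

Next, inject into the reservoir and allow enough time for the new solution to reach the chamber and equilibrate with the tissue. Keep flow, pH, temperature and exposure time the same in both groups, and repeat the tetani. Take the difference between the lactate and control groups' changes from baseline as your answer, and go ahead with the benchmarks you have.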